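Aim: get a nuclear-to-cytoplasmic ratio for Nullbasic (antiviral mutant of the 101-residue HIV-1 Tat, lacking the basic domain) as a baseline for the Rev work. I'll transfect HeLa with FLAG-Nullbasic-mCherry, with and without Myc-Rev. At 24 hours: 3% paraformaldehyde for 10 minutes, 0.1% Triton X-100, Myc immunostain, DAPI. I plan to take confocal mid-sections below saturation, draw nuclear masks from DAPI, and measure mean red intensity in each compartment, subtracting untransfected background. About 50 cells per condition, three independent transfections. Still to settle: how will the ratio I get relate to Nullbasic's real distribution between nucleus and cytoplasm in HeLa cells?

The red signal reports the fusion, and mCherry takes a protein of roughly 11 kDa to roughly 40 kDa. That would matter if it shut Nullbasic out of the nucleus or added a targeting signal. However, a protein of this size still crosses nuclear pores passively, over roughly minutes to tens of minutes, which is short against 24 hours of expression. mCherry is monomeric and has no strong compartment preference. Slower diffusion could shift the exact value somewhat, but is unlikely to overturn the pattern, and both Rev conditions carry the same tag.

Fixing before permeabilization should retain the soluble protein, and direct fluorescence avoids differences in antibody access. Unsaturated, background-subtracted mid-sections give intensities approximately proportional to local concentration. I'll calculate a ratio per cell, then average within each transfection.

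The ratio should therefore be a reasonable estimate of Nullbasic's nuclear concentration relative to its cytoplasmic concentration, with one meaning equal concentrations. Converting it to total amounts would require compartment volumes. As it stands, it is a suitable baseline for the Rev work.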